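A hasty reader who sees more MPP8 protein on a stretch of DNA concludes that more of HUSH, the silencing complex containing it, has arrived. But MPP8 also binds independently, and can rise where HUSH is being lost. Measuring the defining subunit, TASOR, separates the two. A signal habitually assigned to one owner may have several.

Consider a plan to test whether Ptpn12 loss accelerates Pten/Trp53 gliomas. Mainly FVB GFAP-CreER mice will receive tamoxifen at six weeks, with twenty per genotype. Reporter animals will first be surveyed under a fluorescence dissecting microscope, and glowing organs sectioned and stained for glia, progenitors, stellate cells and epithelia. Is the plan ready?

The survey recognizes only a signal's customary owners, so any others will be missed or misnamed. Reporter corresponds to MPP8 and the expected lineages to HUSH, while nothing identifies an alternative owner. The resemblance is logical rather than molecular, and the extra label needed here must name that alternative. Without it, the map will understate where tumors can start, and mice could be lost before glioma latency is measured.

The plan needs revising, because a GFAP-CreER driver can recombine in scattered skin endothelial cells. In the one line where this is established, the triple deletion gives nearly complete angiosarcoma penetrance, although the double gives no cutaneous vascular lesions. Section tissues whether or not they glow, particularly head, extremity and perianal skin. Add CD31, search each positive vessel for reporter, and confirm endothelial identity with nuclear ERG. Report double-positive cells as a fraction of endothelium, beside uninduced controls.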